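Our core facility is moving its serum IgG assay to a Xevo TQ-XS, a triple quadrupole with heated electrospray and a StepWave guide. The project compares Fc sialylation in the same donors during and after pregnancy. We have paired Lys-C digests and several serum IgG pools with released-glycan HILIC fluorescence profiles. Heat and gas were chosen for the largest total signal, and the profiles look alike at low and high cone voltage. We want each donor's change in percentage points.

A quick normalization of these areas could understate both sialylation and its change within each donor. Consider a monosialylated form with true share s. If the source strips a fraction f and the fragments are counted with the smaller form, the observed share is roughly s(1 − f). A paired difference becomes Δs(1 − f), so pairing does not cancel the loss.

Matching profiles at two cone voltages imply only that f is similar at both. Damage during spraying and drying can instead depend on desolvation temperature, gas flow and, more weakly, capillary voltage. The procedure follows from needing to observe f and then reduce it.

1. Choose a sensitive product ion so that small losses are visible. Try m/z 138 first.
2. At a sialylated parent's retention time, measure its area P and the area D of the form one sialic acid lighter. Since D arises from the parent, F = D/(D + P) tracks f. Resolve the native lighter form or use a pure standard.
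3. Begin around 3 kV, 350–450 °C and 400 L/h, with the cone at 40–50 V and offset at 50–60 V. These values suit about 0.15 mL/min.
4. Vary temperature, gas and capillary voltage jointly in a factorial with replicated center points. Model F and P, then choose minimal F with sufficient P. This is the step that removes the damage. Recheck F after any gas increase.
5. Screen cone and offset, setting them for signal if F is unaffected.
6. Unequal responses remain, so use some pools to calculate k = HILIC fraction/MRM fraction for each glycoform. Report kA/Σ(kA), where A is peak area.
7. Validate on the other pools, watching for low sialylated values, and then calculate donor differences.

Direct evidence covers only the TQ-S and one backbone. A related source should behave similarly, but confirm it with F, especially for shorter tryptic glycopeptides, which may respond to the cone.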